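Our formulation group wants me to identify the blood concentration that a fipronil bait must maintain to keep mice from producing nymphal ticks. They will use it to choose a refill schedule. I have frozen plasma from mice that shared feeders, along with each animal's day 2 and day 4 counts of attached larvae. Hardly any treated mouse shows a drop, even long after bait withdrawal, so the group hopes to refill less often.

Before choosing a concentration, I need to know which mice let larvae finish feeding. These sheets cannot tell me. Many feeders escape the microscope, carcasses stay anchored, and larvae noticed late conceal departures. If I scored every unchanged count as protection, I could set the target too low and the refill interval too long.

I will request a new run with about ten treated mice and ten concurrent controls at each interval after withdrawal. Each gets 40 larvae and an individual cage over a moat. We will gather replete larvae morning and evening from infestation through day 4, continuing if any are still feeding, and allow about eight weeks for molting.

For each interval, I will compute 100 × (control mean − treated mean) / control mean, first for replete larvae and then for nymphs.

Next I will plot each mouse's yield against its plasma fipronil sulfone and look for the level above which survivors disappear. Shared feeders hide intake, and one light eater could explain every failure. Any resulting schedule remains provisional, because capsule results do not establish field performance.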